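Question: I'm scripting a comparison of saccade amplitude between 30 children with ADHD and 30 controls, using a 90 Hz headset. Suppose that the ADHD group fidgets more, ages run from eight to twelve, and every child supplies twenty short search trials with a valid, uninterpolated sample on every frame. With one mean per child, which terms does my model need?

Best answer: Groups that behave differently in an instrument may be measured unequally well, and a score sensitive to recording quality will then mimic a biological difference. With headsets, gaps probably shorten measured saccades in the more restless group. That normally warrants percent invalid samples as a continuous covariate, even when most losses are below 1% and the condition causes them.

But this requires gaps, and your trials have a valid sample on every frame. Nothing is missing from any saccade, and the covariate would be a column of zeros.

So fit the ordinary `amplitude ~ group + age + sex`. One row per child needs no random intercept. Report the group estimate with its confidence interval.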